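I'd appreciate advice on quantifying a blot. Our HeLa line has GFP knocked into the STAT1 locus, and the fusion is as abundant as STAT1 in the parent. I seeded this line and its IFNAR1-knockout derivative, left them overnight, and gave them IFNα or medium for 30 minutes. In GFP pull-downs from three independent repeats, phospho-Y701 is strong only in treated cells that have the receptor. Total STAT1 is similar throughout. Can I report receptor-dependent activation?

Yes, you can. Tagged STAT1 calls for extra caution when it is transiently overexpressed, because in some systems the excess protein becomes phosphorylated on Y701 without receptor signaling and makes unresponsive cells look competent. Your fusion is made from its own locus at normal abundance, so that cause is absent. Your untreated and knockout lanes agree.

Go ahead with ordinary densitometry.

1. Choose unsaturated exposures and subtract the local membrane background from each band.
2. Divide the phospho-Y701 intensity by the total STAT1-GFP recovered in that lane.
3. Within each repeat, divide the IFNα value by the medium value for the same line. If the medium band is too faint to measure, present the normalized intensities, since dividing by noise gives an arbitrary fold change.
4. Plot all three repeats beside a representative blot showing the four conditions.

You have no need to adjust expression or rebuild the line. State that IFNα induces STAT1 Y701 phosphorylation in these cells and that the response requires IFNAR1.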